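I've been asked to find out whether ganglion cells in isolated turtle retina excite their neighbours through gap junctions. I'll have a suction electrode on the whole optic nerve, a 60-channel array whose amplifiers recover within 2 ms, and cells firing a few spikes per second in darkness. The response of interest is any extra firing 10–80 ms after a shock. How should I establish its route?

The shock artefact needn't trouble me, since the amplifiers recover well before my window opens. What does trouble me is that I'd be probing a circuit with something forceful enough to alter its members. Cells made briefly more excitable fire extra spikes, just as cells receiving input do.

My instinct is to pick cells without antidromic spikes and show that bath shocks do nothing. But an excitability change caused by nerve stimulation could pass both tests, and I'd overstate coupling.

In salamander, early excitation persists under a gap-junction blocker that abolishes the later suppression, so it may be partly intrinsic. For turtle that is only a suspicion, and I need to test each phase.

I'll give 100–200 shocks, 1–1.5 seconds apart, and score excitation and suppression separately out to 640 ms. Then I'll record the same cells in 100 µM meclofenamic acid. If suppression is present and disappears, I have evidence that the drug acted. If excitation goes too, with baseline firing intact, coupling gains support. If neither changes, I can't trust the block. And if excitation outlasts suppression, I'll write that coupling alone is unlikely to explain it.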